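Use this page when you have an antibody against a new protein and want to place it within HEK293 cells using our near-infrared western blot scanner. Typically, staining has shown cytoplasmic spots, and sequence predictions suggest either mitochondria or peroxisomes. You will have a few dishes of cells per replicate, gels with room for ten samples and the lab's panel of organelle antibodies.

1. Break cells gently in isotonic sucrose, omitting detergent, because the organelles must stay intact. Discard the 200 × g pellet of unbroken cells.
2. Spin nine times at increasing force, up to around 120,000 × g, keeping every pellet and the final supernatant. Small increments can resolve mitochondria from peroxisomes, probably because doubling diameter quadruples sedimentation speed.
3. Do not automatically substitute 8–18% iodixanol, where the two may nearly coincide. Mouse liver protocols that band peroxisomes cleanly beneath mitochondria use pelleting and then denser gradients.
4. Scan within the linear range, correct for the proportion loaded and convert bands to shares of each protein's total. The ten-lane pattern identifies the compartment, so no lane needs to be pure.
5. Probe several markers per compartment, including endosomes, which can resemble peroxisomes. The pairs most easily confused are peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion.
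6. Confirm separation yourself, since it varies from lab to lab. Mean Euclidean distance between marker sets should clearly exceed that within each set. If so, assign your protein to the pattern it reproducibly matches. Otherwise, report the combined class.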